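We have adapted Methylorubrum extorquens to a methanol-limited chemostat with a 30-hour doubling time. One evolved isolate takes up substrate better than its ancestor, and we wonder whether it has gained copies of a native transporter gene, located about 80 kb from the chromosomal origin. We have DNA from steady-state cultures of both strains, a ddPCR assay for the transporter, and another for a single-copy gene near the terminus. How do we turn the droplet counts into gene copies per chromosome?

Most people would divide the transporter concentration by the terminus gene concentration, assuming that such slow cells are rarely replicating. Following the DNA from cell to droplet shows why that can fail.

1. Molecules enter droplets at random, so the negative fraction is e^(−λ). Each target's abundance is therefore λ = −ln(negative droplets/total droplets).

2. Let x be a locus's fractional distance from origin (0) to terminus (1). If replication takes time C at a steady speed, that locus is copied Cx after initiation.

3. In a population doubling every τ, a delay of Cx lowers abundance relative to the origin by a factor of 2^(−Cx/τ).

4. For a gene present in n copies at one site, it follows that gene/reference = n × 2^[(C/τ)(x_reference − x_gene)].

5. Doubling time enters only through C/τ. If replication takes 18 of your 30 hours, one copy reads about 2^0.6, or 1.5. You cannot assume C is short from another species' fork speed, because slow growers may replicate slowly too.

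6. The unknown C/τ drops out when the two positions nearly coincide. Choose a single-copy neighbor within about 10 kb, outside the suspected duplication, and duplex it with the transporter. Then n ≈ λ_gene/λ_neighbor.

7. Measure that ratio in replicate ancestral cultures grown the same way to establish the one-copy baseline and scatter.

8. Measure neighbor/terminus in both strains to see the positional bias itself. To use existing results, divide gene/terminus by neighbor/terminus from the same extract, since bias may vary between harvests.

A gene/neighbor ratio reproducibly above baseline supports amplification. A baseline ratio with similarly raised neighbor/terminus in both strains supports one copy. If neighbor/terminus is higher in the evolved isolate, the duplication might include the neighbor, so check the structure by sequencing. Evidence on C/τ in slow growers is thin, which is why your ancestor must supply the comparison.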